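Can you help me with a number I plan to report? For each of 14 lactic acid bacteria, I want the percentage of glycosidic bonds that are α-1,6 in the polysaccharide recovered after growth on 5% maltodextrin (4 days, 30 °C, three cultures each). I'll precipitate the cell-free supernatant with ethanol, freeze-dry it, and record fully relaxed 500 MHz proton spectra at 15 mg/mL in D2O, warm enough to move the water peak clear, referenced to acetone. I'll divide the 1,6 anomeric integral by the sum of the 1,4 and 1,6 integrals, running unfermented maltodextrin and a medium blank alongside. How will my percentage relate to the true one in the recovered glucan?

Let's start with why this ratio works for starch and glycogen. Each glycosidic bond contributes one anomeric proton, near 5.4 ppm for α-1,4 and 5.0 ppm for α-1,6. We rely on the glucan being dissolved and mobile, on those being essentially its only linkages, and on nothing else contributing much to either window. Maltodextrin and its 1,6-enriched products generally fit that description and should dissolve well at 15 mg/mL in warm D2O. Full relaxation and moving the water peak deal with the main integration biases.

We might worry that branch points and linear 1,6 linkages overlap. But both are α-1,6 bonds, and both belong in the numerator you defined, so this causes no error. We would need methylation analysis only to go further and claim synthesis of linear 1,6 chains.

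What does a culture add that purified starch lacks? Ethanol can bring down medium mannan or bacterial polysaccharides with nearby anomeric signals. Protein and salt mostly add weight, which cancels from the ratio. As a rough illustration, a contaminant contributing 1% of the total anomeric signal, all in the 1,6 window, would turn 10% into about 11%. Starting from 50 g/L maltodextrin, we expect glucan to dominate, and your blank shows the medium's contribution. We would look harder only at a sample with very low recovery or extra anomeric peaks, including any suggesting α-1,3 bonds.

So we should expect your percentage to match the true α-1,6 percentage in the recovered glucan closely, roughly within one or two percentage points for clear solutions with clean baselines. Keep the reducing-end signals near 5.2 and 4.65 ppm outside the integrals, and report it as α-1,6 bonds, linear and branching together, in the ethanol-precipitable glucan, which includes any residual maltodextrin.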